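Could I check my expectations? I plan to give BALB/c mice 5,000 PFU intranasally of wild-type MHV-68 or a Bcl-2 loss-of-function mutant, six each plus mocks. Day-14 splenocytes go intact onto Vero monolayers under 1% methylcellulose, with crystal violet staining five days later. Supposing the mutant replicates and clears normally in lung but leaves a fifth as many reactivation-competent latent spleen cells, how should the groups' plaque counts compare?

With intact splenocytes, a latent cell that reactivates infects the Vero cells beside it, and the methylcellulose keeps that spread local, so each plaque represents roughly one reactivating cell. Any infectious particles already in the spleen would also make plaques, so could they blur the difference? They would have to be a sizeable share of the mutant's count. After intranasal infection, though, productive replication has largely subsided by day 14, while splenic latency is around its peak. Preformed virus in the spleen is then usually at or below detection, and with your mutant replicating and clearing normally, there is little reason to expect more of it in that group. The counts should therefore follow the reactivating cells, and six mice per group should ordinarily resolve a fivefold gap.

Expect the mutant to give about a fifth as many plaques as wild type for the same number of splenocytes plated. If a wild-type well gave 100, for example, the matching mutant well would give roughly 20. The mocks should give none.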